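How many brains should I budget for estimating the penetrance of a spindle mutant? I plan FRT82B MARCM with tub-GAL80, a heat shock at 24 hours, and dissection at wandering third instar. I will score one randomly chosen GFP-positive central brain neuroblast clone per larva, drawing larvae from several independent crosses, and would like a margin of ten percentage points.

Pseudoreplication is the usual objection, but one clone per larva from several crosses takes care of it.

My concern is that a single signal decides who enters your denominator. Anything else sharing it gets counted, however large the sample. Microbiologists meet this when a mouse's resident staphylococci match the inoculated strain on routine typing, so failed colonisation looks successful.

Your residents are heterozygous lineages. Central brain neuroblasts often silence intact tub-GAL80 and pass that state on, turning green without recombination and lowering apparent penetrance. They can be around a fifth of clones, enough to exceed your margin, though insertions differ widely.

Run a pilot first. Divide clones per lobe in unshocked siblings by clones per lobe after induction, counting empty lobes, to estimate the false fraction f. Verify each scored clone by staining for the gene product, blind to phenotype. You need about 100 verified clones, so budget 100/(1 − f) clone-bearing brains.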